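Whenever we watch a process through a proxy, an intervention has two things it can change, and the instrument cannot tell us which one moved.

Drug-delivery researchers meet this when they pack curcumin into tiny droplets with the fluorescent tracer DiD. For unknown reasons the tracer dims, although the two have widely separated spectra. Cells could swallow just as many droplets and appear to take up fewer.

Fly geneticists meet it when they boost the growth signal TOR in developing wings. Two products used to track the gene regulator Yorkie decline, possibly through a cell-death response, while more direct tests find Yorkie no less active. Both proxies are useful until a particular treatment gets at them.

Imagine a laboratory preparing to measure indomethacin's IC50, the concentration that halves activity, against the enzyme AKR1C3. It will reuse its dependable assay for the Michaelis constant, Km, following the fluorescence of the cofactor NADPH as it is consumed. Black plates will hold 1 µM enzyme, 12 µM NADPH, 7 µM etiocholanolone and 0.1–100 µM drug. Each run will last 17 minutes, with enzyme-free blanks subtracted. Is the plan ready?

The proxy has earned its reputation only without the drug, and anything the drug does to it will be credited to the enzyme. Indomethacin does dim NADPH, as curcumin dims its tracer, though not necessarily by the same mechanism. This reaction is also slow, and scarce substrate and added inhibitor slow it further. Blanks can lose signal faster than complete reactions, and calculated activities range from negative to far above 100%. An IC50 fitted to them would mean little.

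So the plan needs a new readout, however good its Km. Droplet formulations can be calibrated separately, but calibrating NADPH at each dose cannot change a rate's sign. Keep the mixtures, check that product accumulates linearly, and stop them at about 1000 seconds with 200 µL cold acetonitrile. Add methyltestosterone as internal standard, extract and derivatise, then quantify the steroid product by gas chromatography and mass spectrometry, where it has essentially no background.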